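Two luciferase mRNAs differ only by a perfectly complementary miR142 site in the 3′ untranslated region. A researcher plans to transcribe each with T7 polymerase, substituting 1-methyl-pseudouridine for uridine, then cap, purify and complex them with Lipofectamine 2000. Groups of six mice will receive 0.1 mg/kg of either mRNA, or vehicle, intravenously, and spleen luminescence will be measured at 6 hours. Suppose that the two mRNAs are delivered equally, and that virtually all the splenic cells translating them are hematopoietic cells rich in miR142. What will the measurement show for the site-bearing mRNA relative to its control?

Both transcripts share their chemistry, coding sequence and formulation, and delivery is equal, so effects on translation, innate sensing and light absorption by the spleen should cancel. One thing that would not cancel is an effect of 1-methyl-pseudouridine on recognition of the site, since only one transcript has a site to recognize. To erase the difference, the modification would have to largely prevent Argonaute 2 from binding or cutting. However, its methyl group points away from the Watson-Crick face, so it still pairs with adenine, and a fully complementary site provides extensive pairing. It may shift the efficiency somewhat, but loss of silencing is unlikely.

The other consideration is that some luciferase can be made before a transcript is cleaved, and that protein persists for hours. With abundant miR142 already loaded into Argonaute, though, each arriving transcript should survive only briefly compared with the control, which keeps translating. This leaves a residual signal without hiding the effect. Since virtually all the translating cells contain miR142, there is also no substantial unsilenced population to sustain the output.

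You should see much lower spleen luminescence with the site-bearing mRNA at six hours. My rough estimate is a reduction of 80 to 90%, possibly more, towards the vehicle level. Subtract the vehicle background before taking the ratio, and if the site-bearing group is indistinguishable from vehicle, report the suppression as a lower bound.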